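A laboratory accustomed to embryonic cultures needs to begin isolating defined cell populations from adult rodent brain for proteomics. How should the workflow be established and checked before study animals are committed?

Begin with a pilot on about six spare animals matching the study's strain, age and sex, using enzymatic dissociation and magnetic sorting. Unlike embryonic tissue, adult brain yields abundant myelin and fragile cells, so establish microglia or astrocytes before attempting neurons.

Perfuse with cold PBS, digest with papain and DNase or a commercial adult brain kit for about 30 minutes at 37°C, triturate gently and strain at 70 µm. Remove myelin with 30% isotonic Percoll, then work cold. Select microglia with CD11b, mouse astrocytes with ACSA-2 and oligodendrocytes with O4, confirming species compatibility and epitope survival. Wash three times in protein-free PBS, because BSA overwhelms the spectra, and freeze in low-binding tubes.

Set acceptance criteria beforehand, such as 80% viability, 90% purity by flow cytometry and consistent yields on three separate days. Take those preparations through mass spectrometry, using SP3 digestion on roughly 100,000 cells alongside unsorted input and a blank. Look for marker enrichment and median CVs around 20% or lower, then use the variance to size the study and balance groups across days.

Mouse neurons can be enriched with a non-neuronal depletion cocktail, but purity and yield vary between laboratories, so check both. If endothelium persists, try CD31 MicroBeads alongside the anti-biotin beads. If oligodendrocytes persist, try prior O4 depletion.

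FACS is better for rare or multi-marker populations. For neurons, which lose their processes during dissociation, consider cell-specific TurboID labeling instead.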